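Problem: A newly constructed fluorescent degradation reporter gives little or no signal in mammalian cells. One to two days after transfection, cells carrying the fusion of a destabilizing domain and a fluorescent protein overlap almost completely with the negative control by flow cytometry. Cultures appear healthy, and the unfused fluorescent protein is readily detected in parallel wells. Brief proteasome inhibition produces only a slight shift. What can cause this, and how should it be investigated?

The likeliest cause is that the reporter is degraded so efficiently that little survives long enough to become fluorescent. Brief inhibition then does little, because new protein must be both synthesized and matured. Run a time course of 4, 8 and 16 hours with fresh inhibitor, such as 5 to 10 µM MG132 or 100 nM bortezomib. Include a viability dye, treated untransfected cells and a known reporter such as Ub-G76V-GFP. If the domain is ligand-stabilized, add its ligand for 24 hours, typically 1 µM Shield-1 for FKBP or 10 µM trimethoprim for bacterial DHFR.

The next possibility is poor expression or delivery, since the unfused control only validates its own plasmid. Sequence the whole construct, checking the promoter, Kozak context, reading frame and fluorescent protein. Cotransfect a second color and gate on it so untransfected cells cannot hide a response. Third, the fusion may be made but remain dark because the domain disrupts folding or the fluorophore carries a mutation.

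The quickest way to separate these is to blot for the fluorescent protein with and without prolonged inhibition, alongside the unfused control. A full-length band that appears with inhibitor indicates rapid turnover. A strong band without fluorescence indicates a dark protein, which calls for correcting any mutation, adding a flexible linker or moving the domain, provided it does not need a particular terminus. No band in either condition suggests an expression problem, which RT-qPCR with a no-RT control can help locate. Lyse directly in SDS to capture aggregates, and reprobe for ubiquitin to confirm that the inhibitor worked. If transcript is present but protein is not, try 100 nM bafilomycin A1 to test for lysosomal turnover.

If the reporter is simply too unstable, use a brighter, fast-maturing protein such as mNeonGreen, a stronger promoter or a weaker degron. A HiBiT or NanoLuc readout is the fallback when levels remain below cellular autofluorescence.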